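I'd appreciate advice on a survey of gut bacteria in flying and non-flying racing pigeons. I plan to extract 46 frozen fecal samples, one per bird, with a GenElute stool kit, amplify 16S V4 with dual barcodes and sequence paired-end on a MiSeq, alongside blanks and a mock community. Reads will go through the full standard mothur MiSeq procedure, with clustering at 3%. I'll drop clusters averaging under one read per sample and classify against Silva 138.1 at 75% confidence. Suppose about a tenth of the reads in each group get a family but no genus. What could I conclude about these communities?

A read gets a family but no genus when the classifier reaches 75% confidence at the first rank and falls short at the second. V4 is only about 250 bases long, and related genera often have nearly or completely identical sequences across it. Enterobacteriaceae, which are common in bird feces, are a familiar example. Other gut lineages have few named representatives in Silva. Both are routine reasons for an assignment to stop at family.

Could these reads instead be artefacts, or plant DNA from the birds' feed? The full mothur procedure removes poor assemblies, chimeras and sequences classified as chloroplast or mitochondrial, and your abundance filter removes most remaining rare error clusters. Such leftovers are unlikely to make up a tenth of the reads, and your blanks and mock community will show how much contamination and error remain.

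Keep these clusters in the diversity and abundance analyses, labelled as unclassified members of their families. They are defined by sequence, so they can be compared between flying and non-flying birds without genus names. The matching fractions alone do not tell you whether the groups carry the same organisms.

You could conclude that about a tenth of the reads in each group come from bacteria in recognised families that this fragment and database cannot confidently resolve to genus. That is an ordinary result, and it does not imply new genera or unusual communities.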